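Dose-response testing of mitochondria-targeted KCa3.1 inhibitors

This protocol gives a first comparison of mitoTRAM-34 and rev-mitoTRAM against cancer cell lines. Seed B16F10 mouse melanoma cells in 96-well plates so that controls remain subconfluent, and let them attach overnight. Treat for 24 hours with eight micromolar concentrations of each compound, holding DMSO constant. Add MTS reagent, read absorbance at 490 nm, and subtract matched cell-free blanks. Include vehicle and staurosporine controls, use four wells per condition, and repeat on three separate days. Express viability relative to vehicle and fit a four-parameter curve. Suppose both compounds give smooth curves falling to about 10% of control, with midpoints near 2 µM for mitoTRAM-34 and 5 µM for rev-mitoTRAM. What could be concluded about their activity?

I start with what differs between treated and vehicle wells besides the number of living cells. Dividing by vehicle assumes that each cell reduces MTS at the same rate, and a mitochondrial drug could break that assumption in a way no cell-free blank corrects. Could the cells simply be alive and quiet? MTS reduction, through its electron-coupling reagent, draws broadly on cellular NADH and NADPH, much of it supplied by glycolysis and the pentose phosphate pathway. B16F10 cells in ordinary glucose medium can sustain that supply when respiration falters. I could imagine a modest change per cell shifting the midpoints, but a tenfold fall is a lot to ask.

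Vehicle cells also keep dividing, so growth arrest would lower the ratio without killing anything. With a doubling time of roughly 14 to 20 hours, immediate and complete arrest would leave about 30 to 45% of control. Reaching 10% would need a further three- to fourfold drop in every surviving cell's signal. That is possible, but substantial death is the likelier explanation at the top doses, while the middle of the curves may mix death with slower growth.

I also notice that vehicle lacks the lipophilic cation that carries these drugs into mitochondria. Such cations can disturb mitochondrial membranes at micromolar concentrations. This leaves the measured activity real, but means these curves alone cannot assign it to KCa3.1.

I would conclude that both compounds strongly and dose-dependently reduce B16F10 viability over 24 hours, most likely with extensive killing at high concentrations. MitoTRAM-34 is about 2.5 times as potent under these conditions, and their maximal effects are similar. I would report 2 and 5 µM as MTS half-maximal concentrations. Annexin V with a membrane-impermeant dye would quantify the death, while an inactive targeted analogue and KCa3.1 knockout cells would address the mechanism.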